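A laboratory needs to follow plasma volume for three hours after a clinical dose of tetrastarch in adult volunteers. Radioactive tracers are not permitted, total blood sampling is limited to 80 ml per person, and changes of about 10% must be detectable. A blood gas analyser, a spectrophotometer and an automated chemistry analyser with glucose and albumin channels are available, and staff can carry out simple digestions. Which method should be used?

Use serial haemoglobin dilution, measured by co-oximetry on the blood gas analyser. A 10% rise in plasma volume lowers haemoglobin by about 5 to 6%, well beyond the usual 1 to 2% imprecision. If the analyser lacks co-oximetry, measure haemoglobin on the spectrophotometer.

1. Keep volunteers supine for 30 minutes beforehand and throughout, because posture alone can shift plasma volume by 10%.
2. Take triplicate baseline samples from the arm opposite the infusion, including a haematocrit.
3. Take duplicate 1 ml samples at the end of infusion and at 15, 30, 45, 60, 90, 120, 150 and 180 minutes. Clear the dead space and mix well. With 2 ml discards, this totals about 45 ml.
4. Calculate the fractional plasma volume change as (baseline Hb / current Hb − 1) / (1 − baseline haematocrit), with haematocrit as a fraction.
5. Convert to millilitres using baseline volume estimated from sex, height and weight, correcting for the haemoglobin removed.

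If you need a measured absolute volume, add a baseline indocyanine green measurement. Give 0.25 mg/kg, sample from 2 to 5 minutes, read plasma at 805 nm and extrapolate the log concentration back to injection. This takes about 20 ml more.

Digesting the starch to glucose won't track volume, because tetrastarch is degraded and cleared during those three hours. Albumin is only a cross-check, as it also moves between compartments.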